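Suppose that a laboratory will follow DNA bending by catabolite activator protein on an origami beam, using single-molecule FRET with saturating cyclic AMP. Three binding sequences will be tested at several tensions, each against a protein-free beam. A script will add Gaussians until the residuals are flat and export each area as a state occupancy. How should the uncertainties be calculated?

Error bars presuppose that each component is a state. Here that rests on a control containing the platform but no ligand, which cannot expose anything the two generate jointly. TATA-binding protein on origami generates just such an unexplained population at intermediate efficiency. Should this protein do so too, the script would report a spurious intermediate, perhaps with a very narrow confidence interval.

The assignment must therefore be tested first, by measuring the same labelled sequences off the beam, with and without protein. A middle peak that is absent there, but persists on the beam at every tension including zero, across sequences and with a second protein, is entered as background of fixed area. Only the bent and unbent areas then count towards occupancy. To obtain the uncertainty, refit while varying the fixed area over a plausible range, and report that spread alongside the variation between independent repeats.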